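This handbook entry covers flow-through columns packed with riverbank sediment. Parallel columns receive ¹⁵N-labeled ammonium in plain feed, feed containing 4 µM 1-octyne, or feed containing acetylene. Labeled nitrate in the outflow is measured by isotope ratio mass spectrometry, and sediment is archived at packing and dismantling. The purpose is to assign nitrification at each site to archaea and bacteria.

1. Quantify amoA from both groups in both archives, because resupplying octyne does not guarantee inhibition and the label cannot identify who made the nitrate.

2. Look for bacterial increases in octyne columns that export nitrate. These indicate escape, which subtraction would credit to archaea.

3. Where bacteria escaped, estimate their remaining activity before assigning shares, using a growth model that includes flow and fits all treatments together. Fit each sediment separately, because uneven inhibition can imitate site differences.

4. Report unvalidated rates as "octyne-resistant nitrification," noting that bacteria may contribute.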